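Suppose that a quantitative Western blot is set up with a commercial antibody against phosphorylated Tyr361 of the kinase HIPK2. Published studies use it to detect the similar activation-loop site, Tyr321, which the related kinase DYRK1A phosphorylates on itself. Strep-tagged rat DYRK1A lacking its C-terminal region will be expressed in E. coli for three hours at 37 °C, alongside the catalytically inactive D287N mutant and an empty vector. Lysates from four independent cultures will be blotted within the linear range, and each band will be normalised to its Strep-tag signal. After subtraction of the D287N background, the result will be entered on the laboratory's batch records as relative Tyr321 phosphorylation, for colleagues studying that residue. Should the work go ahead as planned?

What you will measure is antibody binding to a band the size of your DYRK1A construct, divided by its Strep signal. Calling that Tyr321 phosphorylation requires the binding to depend on phosphate, and on phosphate at that particular residue.

The first requirement is well covered. The empty vector reveals bacterial bands, while D287N shows binding to unphosphorylated DYRK1A and any contribution from bacterial kinases. Linear detection, tag normalisation and four cultures handle loading and variation. Removing the C-terminal region is not a concern either, because the catalytic domain autophosphorylates in E. coli without it.

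The second requirement is not tested. The antibody was raised against HIPK2, so using it here already relies on its tolerating a different sequence. Recognising Tyr321 does not mean that it ignores other phosphotyrosines, and DYRK1A can autophosphorylate additional ones, including Tyr111 in the N-terminal region that you retain. Those sites would sit in the same band. Because D287N abolishes all autophosphorylation together, it would be blank whether the antibody saw one site or several, and subtracting it removes none of the extra signal.

Nor would the error necessarily cancel between batches. Tyr321 is phosphorylated as the kinase folds and tends to be near saturation, whereas other sites can keep accumulating phosphate with time and activity. Your ratio could therefore move while Tyr321 stayed constant, and colleagues reading the records would attribute the change to the wrong residue.

I would not enter the values under that label yet. I am sure these controls cannot establish site specificity, and consider cross-reaction a serious possibility. First run a Y321F mutant alongside them. Any signal above D287N would expose recognition of other sites, although a blank would be inconclusive because the mutation also weakens the kinase. If it is blank, confirm by mass spectrometry that the signal tracks the Tyr321 phosphopeptide. Until then, your numbers describe only antibody-reactive DYRK1A autophosphorylation.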